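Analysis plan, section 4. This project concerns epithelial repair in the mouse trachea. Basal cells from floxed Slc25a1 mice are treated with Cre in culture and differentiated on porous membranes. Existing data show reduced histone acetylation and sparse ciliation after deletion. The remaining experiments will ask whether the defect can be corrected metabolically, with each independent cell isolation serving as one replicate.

The primary contrast will be ciliated area at three weeks in deleted cells expressing the citrate importer SLC13A5, with versus without added citrate, paired by isolation. A rise in intracellular citrate is required for interpretation, and partial recovery will count as rescue. Wild-type and transport-dead carriers, matched for protein level, will provide reference conditions.

Secondary outcomes will be Foxj1 promoter accessibility and H3K27 acetylation around day 2, plus endpoint Foxj1 mRNA and goblet cell counts. Total acetyl-CoA will not define success.

Acetate substitution will be analysed separately with two-sided tests. In human airway cells deficient in citrate export, ACSS2 plus acetate worsens ciliation although the enzyme increases acetyl-CoA. Distinct pools are the probable but unproven explanation, and the mouse response must be measured. We will cross genotype, ACSS2 and acetate in eight groups, after assaying baseline medium acetate for possible saturation. Losses in undeleted cells would suggest harm from the bypass itself.

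Failure of acetate will not be reported as excluding an acetyl-CoA mechanism.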